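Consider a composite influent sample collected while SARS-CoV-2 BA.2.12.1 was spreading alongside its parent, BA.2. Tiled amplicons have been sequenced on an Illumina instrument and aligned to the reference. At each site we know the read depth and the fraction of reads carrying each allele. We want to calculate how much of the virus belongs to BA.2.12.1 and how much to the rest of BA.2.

Reads come from individual genomes, which usually differ from their lineage's root. If haplotype h has proportion p(h), allele i has expected frequency Σₕ A(i,h)p(h), where A is 1 if h carries the allele and 0 otherwise.

Using one barcode per lineage assumes that all its members share one column of A. When BA.2 genomes carry a mutation listed only for the child, the fit can compensate by moving abundance. The error lies in A, so depth cannot remove it and bootstraps cannot reveal it.

The columns must therefore be haplotypes. Given observed frequencies f and depth weights d, minimize

Σᵢ d(i) × |f(i) − Σₕ A(i,h)p(h)|,

with nonnegative proportions summing to one.

WEPP makes this tractable by placing reads by parsimony on the full mutation-annotated tree for the period, selecting up to 300 well-supported nodes and adding neighbors to reach about 5,000 candidates. It fits, merges haplotypes below 0.5% into their nearest candidates, adds neighbors within two mutations and repeats for at most ten rounds.

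Finally, sum p(h) within each lineage. If haplotypes from both groups match at every covered site, the split is undetermined, so pool the groups.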